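Counting by shape lets in anything of the right shape. I've been reading about automated pollen scoring, where stained blobs, probably expelled cytoplasm, get counted as viable grains. Some varieties produce them on slide after slide, so the inflated result replicates nicely. What I take from this is that repetition can't expose a mimic that belongs to the specimen.

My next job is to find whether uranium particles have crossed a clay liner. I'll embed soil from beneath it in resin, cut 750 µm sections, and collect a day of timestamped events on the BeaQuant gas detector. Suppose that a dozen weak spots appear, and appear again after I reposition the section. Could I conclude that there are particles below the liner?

I would again be trusting repeatable blobs of unknown content, and those can include things I never meant to count. Surface air pockets are my equivalent of the cytoplasm. In sections above about 100 µm they can make faint hotspots, probably by discharging, and they stay with the sample. I could end up condemning a sound liner.

The pollen is rescued by a size cutoff, but neither brightness cutoffs nor spectra would be dependable for me. I'll plot each spot against time, in about 25 bins. Particles should be steady, pockets should rise for some 4–10 hours and settle, and dust or electronic discharges should fade. Only steady spots with adequate counts will stand as evidence, and I'll map those for uranium.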